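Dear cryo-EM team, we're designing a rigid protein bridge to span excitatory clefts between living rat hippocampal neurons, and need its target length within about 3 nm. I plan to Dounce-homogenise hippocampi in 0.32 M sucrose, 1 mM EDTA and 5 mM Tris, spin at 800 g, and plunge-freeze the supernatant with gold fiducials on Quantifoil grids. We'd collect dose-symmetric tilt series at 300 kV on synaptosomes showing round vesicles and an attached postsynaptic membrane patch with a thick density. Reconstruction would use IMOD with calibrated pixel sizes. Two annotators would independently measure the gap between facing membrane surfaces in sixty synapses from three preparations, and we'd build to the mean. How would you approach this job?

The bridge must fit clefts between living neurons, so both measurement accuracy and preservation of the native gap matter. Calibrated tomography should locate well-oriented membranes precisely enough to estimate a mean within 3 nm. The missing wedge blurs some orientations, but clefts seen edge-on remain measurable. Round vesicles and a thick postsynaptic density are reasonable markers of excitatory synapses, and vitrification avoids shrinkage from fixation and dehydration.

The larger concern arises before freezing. The plan selects junctions whose postsynaptic cell has been torn down to a patch. What shows that these keep their living separation? A thick density shows that the scaffold survived, and attachment shows that some adhesion survived, but neither fixes the distance. Sixty synapses could give a precise mean for an altered structure.

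Whether the gap actually changes cannot be worked out from principles. It has been observed experimentally that open-patch synaptosomes frozen directly from low-salt sucrose can have clefts wider than intact ones by almost a third, while vesicles and densities look normal. Terminals with a sealed postsynaptic compartment remain close to the intact width in the same medium. The cause is unknown, and the evidence is narrow enough that other protocols may differ. This protocol matches those conditions, however, so the bridge risks being too long by two or three times its tolerance. Pooling both classes would only dilute the error.

The target length should therefore come from mature rat hippocampal neurons grown on gold grids and frozen intact from physiological saline. The tilt series, calibration and independent measurements between facing membrane surfaces can stay as proposed.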